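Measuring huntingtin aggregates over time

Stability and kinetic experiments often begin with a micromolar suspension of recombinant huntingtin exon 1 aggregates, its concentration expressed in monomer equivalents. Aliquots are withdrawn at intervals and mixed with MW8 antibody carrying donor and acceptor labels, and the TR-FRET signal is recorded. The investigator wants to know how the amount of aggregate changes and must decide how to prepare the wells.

Work at several hundred nanomolar. Diluting to low nanomolar levels to avoid antigen excess is tempting, but MW8/MW8 TR-FRET detects these aggregates only above roughly 40 nM and spans about two log units. The same pair reaches picomolar levels in electrochemiluminescence, probably because aggregates are captured and background is washed away.

1. Choose a provisional final concentration near 500 nM. Multiply it by the smallest fraction you need to measure, and check that the result is several times the detection limit. Following a decline to one quarter, for example, leaves 125 nM.
2. Scale the antibodies to the well. Multiply 1 ng MW8-terbium and 10 ng MW8-d2 by the final volume divided by 6 µl. A 20 µl well needs about 3.3 ng and 33 ng.
3. Resuspend the aggregates and dilute them to twice the final concentration in buffer containing albumin and Tween-20. Combine equal volumes of sample and antibody mix, incubate for one hour at room temperature, and read at 665 and 615 nm.
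4. Before committing samples, titrate twofold from a few micromolar to about 20 nM. The detection limit is the concentration giving the blank mean plus three standard deviations. Settle on a point high in the proportional region. A signal near blank calls for more sample, while one that rises on dilution suggests antigen excess.
5. Test specificity with uncleaved fusion protein and a cleaved short-repeat control such as Q16. MW8/MW8 prefers aggregates, whereas 4C9/4C9 also responds to both controls.
6. If samples cannot stay well above the limit, use electrochemiluminescence and dilute accordingly. Unaggregated controls begin to register there at about 1–20 nM.

These figures rest on limited evidence and may shift with labeling, reader and aggregate structure, which makes the titration necessary. They do not apply to soluble huntingtin assays, and they do not establish where antigen excess begins or how long stored aggregates last.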